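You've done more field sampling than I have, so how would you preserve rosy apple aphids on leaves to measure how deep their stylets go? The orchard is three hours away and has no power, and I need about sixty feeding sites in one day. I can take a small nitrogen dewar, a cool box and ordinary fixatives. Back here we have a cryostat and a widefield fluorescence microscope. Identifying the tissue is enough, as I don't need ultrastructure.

I'd freeze the aphids in place at the orchard, keep them frozen and cut cryostat sections. Fixative alone kills slowly enough for them to withdraw their stylets, which would bias your depths.

Choose settled colonies and leave the curled leaves rolled. Pour nitrogen onto the upper face of the attached leaf with the aphids sheltered beneath, because a direct stream tends to knock them off and pull out their stylets. Thick or tight curls may freeze through too slowly, so dip these into a small insulated cup of nitrogen while still attached, or snip and plunge within a second or two. Transfer each leaf to a precooled, labelled, vented tube and store it in the dewar or on dry ice in the cool box. Frozen aphids snap off easily, so stop the leaves rattling, but keep any that lose their aphids, as the stylets may remain. Perhaps only a third to a half of sites will retain stylets, and sectioning loses more, so collect at least 200 aphids across several trees to get sixty usable sites. Check beforehand that your nitrogen will last the day, and transport it and any dry ice secured and ventilated, outside the passenger compartment.

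In the cryostat, trim to pieces about 5 mm across, photograph the aphids' positions, and embed in barely liquid, chilled OCT, freezing immediately. Cut serial sections across the vein at 20 to 30 µm and about minus 20 °C. Keep every section, since the path rarely stays in one plane, and use adhesive slides or transfer tape to retain stylet fragments.

Brightfield and autofluorescence should show the stylets and xylem. Aniline blue at 0.05 to 0.1% in alkaline phosphate buffer identifies phloem callose under UV, while acid fuchsin shows salivary sheaths. Record the tissue reached and the perpendicular depth, and score empty sheaths separately because they may be from earlier probes. Note aphid stage too, since stylet length increases with age.

If the sections shatter, transfer spare frozen pieces to 3:1 ethanol and acetic acid precooled on dry ice, leave for two or three days, warm slowly, then clear or wax embed, allowing for some shrinkage. A trial on a few local aphids before the trip will show which route suits you, and whether pouring or dipping retains more stylets in apple leaves.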